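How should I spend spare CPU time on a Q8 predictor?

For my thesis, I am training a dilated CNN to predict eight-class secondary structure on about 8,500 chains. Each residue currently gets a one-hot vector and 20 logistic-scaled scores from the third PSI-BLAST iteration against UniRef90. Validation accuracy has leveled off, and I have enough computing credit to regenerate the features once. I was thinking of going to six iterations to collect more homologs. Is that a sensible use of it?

Spend the credit on saving iterations 1 and 2, and feed them in side by side. Extra iterations help find remote homologs, but those proteins need not share your query's local conformation. Their contribution probably washes out useful information, so six iterations will likely be worse than three. The early pair may instead add one to two Q8 points.

Add `-num_iterations 2 -save_each_pssm -save_pssm_after_last_round -out_ascii_pssm chain.pssm` to your command and keep the hit limit in the thousands. The last-round flag ensures that you get the matrix built from the second iteration's hits. Inspect a few outputs before submitting everything, and duplicate the first matrix for searches that converge early.

Widen your input layer to accept 40 log-odds scores plus the one-hot vector. Try them without logistic scaling, which squeezes large scores together. Any gain from that change will be modest.

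Other groups have had mixed outcomes, so retain your current features as a baseline. Train both versions with several seeds and bootstrap the validation difference over proteins before touching your test set.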